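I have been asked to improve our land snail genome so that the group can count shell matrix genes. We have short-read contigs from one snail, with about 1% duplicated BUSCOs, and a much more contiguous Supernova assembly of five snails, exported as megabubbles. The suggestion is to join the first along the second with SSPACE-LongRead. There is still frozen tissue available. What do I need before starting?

I need a different guide. Megabubbles contains both haplotypes, and scaffolding can install them as separate loci. Despite my clean contigs, I would expect many or most complete BUSCOs to become falsely duplicated, along with shell genes. I will sequence one snail, export with pseudohap2, and take only one pseudo-haplotype. Even that may hold extra alleles, so I will look for duplicated BUSCOs, half-depth regions, and length above a k-mer estimate from that snail. If these point to leftover copies, I will run Purge Haplotigs and recheck before scaffolding.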